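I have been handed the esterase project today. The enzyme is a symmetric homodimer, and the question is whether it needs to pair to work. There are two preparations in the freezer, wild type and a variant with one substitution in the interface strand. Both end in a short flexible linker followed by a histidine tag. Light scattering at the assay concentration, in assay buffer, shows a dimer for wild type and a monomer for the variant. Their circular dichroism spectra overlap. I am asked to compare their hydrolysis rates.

I should compare the two preparations directly, as requested, with no new constructs.

The linker and the interface substitution did make me pause. If that linker carried a second copy of the interface strand as a blocker, I could not trust the substitution to make the copy inert. A mutant copy would face an undamaged site at high local concentration and might still cap it completely. I would then want a scrambled copy as my control.

But these linkers carry only a purification tag. The substitution is in the actual interface, where it affects both partners, and nothing tethers those partners together. Light scattering already shows that they separate under my assay conditions.

So I will match subunit concentrations, measure replicate initial rates across a substrate series and subtract spontaneous hydrolysis. If the monomer is fully active, pairing is dispensable here. If it loses activity, that supports a need for the dimer. The spectra argue against gross misfolding, although I cannot exclude a small local effect on the active site.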